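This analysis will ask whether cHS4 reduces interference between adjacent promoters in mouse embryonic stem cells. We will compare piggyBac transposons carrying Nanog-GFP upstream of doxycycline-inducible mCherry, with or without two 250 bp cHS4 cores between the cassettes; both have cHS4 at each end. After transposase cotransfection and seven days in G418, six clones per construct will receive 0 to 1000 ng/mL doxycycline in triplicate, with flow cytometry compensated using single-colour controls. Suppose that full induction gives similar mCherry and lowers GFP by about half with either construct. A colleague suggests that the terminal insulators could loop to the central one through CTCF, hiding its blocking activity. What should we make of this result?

Your colleague's loop is physically possible, since the cores bind CTCF, but consider what it would do. Pairing the central insulator with the terminal ones would put the two cassettes in separate loops, which should preserve or strengthen their separation. Insulator bypass generally involves a pair lying between the interacting elements, and your terminal copies lie outside them. To explain the result, looping would have to cancel nearly all protection across independent insertion sites, which seems unlikely.

A more relevant question is whether GFP falls through local interference at all. Strong induction can compete for transcriptional or translational resources, or alter Nanog expression, and an insulator would prevent neither. These effects could contribute, although they would need to account for most of the twofold drop to conceal good local insulation. Even then, the cores would have failed to protect the reporter. Similar mCherry levels also make unequal induction an unlikely explanation for the tie.

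I would take the result at face value: adding two cHS4 cores gives no detectable protection against the fall in GFP at full induction in this construct. That is plausible, because blocking enhancer contacts does not guarantee protection from a heavily transcribed neighbour. Plot GFP, normalised to each clone's uninduced level, against mCherry across the doses to see whether weaker induction reveals any benefit. The result does not establish the mechanism or rule out protection by full-length cHS4, but it gives no reason to invoke hidden blocking activity.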